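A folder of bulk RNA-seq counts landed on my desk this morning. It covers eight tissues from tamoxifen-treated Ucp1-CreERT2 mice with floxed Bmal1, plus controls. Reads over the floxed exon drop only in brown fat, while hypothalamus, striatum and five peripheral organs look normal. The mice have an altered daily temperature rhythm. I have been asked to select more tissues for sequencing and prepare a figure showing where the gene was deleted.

Sequencing shares the blind spots of qPCR, because it averages over cells and says nothing about uncollected tissue. If deleted cells supplied 1% of a transcript, I would be looking for a 1% dip amid much larger variation between mice. Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells, which another batch of libraries could easily miss.

I will therefore request a Rosa26-tdTomato cross before selecting anything. It needs our induction age, dosing and room temperature, along with uninduced and Cre-negative controls. We will screen organs for fluorescence and section them, keeping the ventricular plexus intact. Wherever we see label, an in situ probe against the deleted exon can test our actual knockouts.

The plexus has its own circadian clock, so Bmal1 loss there would justify confirming the phenotype by local deletion in brown fat. I should not assume such loss from a thinly documented reporter observation, though. For now, my legend will list the eight tissues and identify the choroid plexus as a described site of reporter recombination that we did not sample.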